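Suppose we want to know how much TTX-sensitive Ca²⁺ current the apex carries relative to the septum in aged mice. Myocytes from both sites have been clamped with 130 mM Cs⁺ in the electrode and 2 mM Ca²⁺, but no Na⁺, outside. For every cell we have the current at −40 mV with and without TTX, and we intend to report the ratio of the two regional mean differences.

A hasty ratio could give the apex no Ca²⁺ current when it has some. Subtraction retains everything TTX blocks, including Cs⁺ flowing outward through Na⁺ channels:

I(control) = I(Ca) + I(Cs) + I(background).

I(in TTX) = I(background).

Hence ΔI = I(Ca) + I(Cs).

The first term is negative and the second positive, so ΔI can vanish or turn outward despite Ca²⁺ entry. Internal K⁺ behaves likewise. To eliminate the second term, rerecord both sites with 150 mM impermeant N-methyl-D-glucamine replacing Cs⁺, excluding K⁺ and Na⁺ too. Now ΔI = I(Ca), which we divide by capacitance and compare.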